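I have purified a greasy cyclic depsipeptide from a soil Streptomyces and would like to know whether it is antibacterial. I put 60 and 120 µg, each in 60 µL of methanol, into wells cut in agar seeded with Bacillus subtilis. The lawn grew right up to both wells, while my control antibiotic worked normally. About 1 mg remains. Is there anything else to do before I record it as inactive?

Dilute it and test again. A hydrophobic peptide can inhibit at a few micrograms yet leave no zone at ten times that amount, so two heavy loads cannot establish inactivity. How often this happens, and why, is unknown.

From one stock, load 0.05, 0.5, 5, 50 and 120 µg, each in 60 µL, alongside methanol alone. Note the concentrations too.

If a zone appears, add twofold steps on either side of the best dose, especially toward the first blank above it. Leave enough room around every well for the widest pilot zone plus a margin. Then put 120 µg beside an active dilution of that stock on one plate. Inhibition by the dilution alone rules out degraded material and an insensitive lawn.

Plot everything, including blanks, and report the lowest active, best and highest active doses. Do not force a plateau through a fall. Looking for precipitate and reading a complete broth dilution series may help you interpret one.

If every dose is blank, record no detectable inhibition over that range under these conditions.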